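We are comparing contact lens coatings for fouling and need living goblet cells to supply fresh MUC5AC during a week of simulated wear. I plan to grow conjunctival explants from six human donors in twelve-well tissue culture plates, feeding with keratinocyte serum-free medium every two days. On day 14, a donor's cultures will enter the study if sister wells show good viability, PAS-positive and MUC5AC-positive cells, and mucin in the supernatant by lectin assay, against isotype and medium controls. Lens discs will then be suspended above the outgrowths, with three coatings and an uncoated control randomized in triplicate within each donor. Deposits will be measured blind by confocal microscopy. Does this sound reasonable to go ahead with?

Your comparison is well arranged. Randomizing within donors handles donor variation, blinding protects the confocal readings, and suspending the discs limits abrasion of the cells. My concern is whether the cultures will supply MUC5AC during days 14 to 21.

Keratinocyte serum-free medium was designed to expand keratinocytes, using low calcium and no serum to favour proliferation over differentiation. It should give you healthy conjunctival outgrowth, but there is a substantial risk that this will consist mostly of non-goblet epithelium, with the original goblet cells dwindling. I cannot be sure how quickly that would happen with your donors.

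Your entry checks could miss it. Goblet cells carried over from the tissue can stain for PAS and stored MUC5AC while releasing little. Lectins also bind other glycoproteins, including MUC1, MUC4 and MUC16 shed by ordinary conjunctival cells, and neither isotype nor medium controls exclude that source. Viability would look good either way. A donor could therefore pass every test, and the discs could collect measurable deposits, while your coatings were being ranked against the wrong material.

What would read differently if the cells had stopped making MUC5AC but still held a reserve? Even a specific ELISA might stay positive, because old granules could empty slowly over several feeds. Transcript generally fades soon after a gene shuts down, so it is the better test of continuing production, provided you know its starting level.

I would therefore hold the lens study and run two donors without discs first. Freeze RNA and protein from their fresh epithelium, then harvest sister outgrowths on days 7, 14 and 21, leaving out the explant pieces so that the original tissue cannot supply the signal. Measure MUC5AC mRNA against several stable reference genes, and blot for the full-size protein.

Go ahead only if both remain substantial relative to fresh tissue and hold up through the wear week. If the transcript collapses, reject those cultures however well they stain, and put another medium or cell source through the same test before using any lenses.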